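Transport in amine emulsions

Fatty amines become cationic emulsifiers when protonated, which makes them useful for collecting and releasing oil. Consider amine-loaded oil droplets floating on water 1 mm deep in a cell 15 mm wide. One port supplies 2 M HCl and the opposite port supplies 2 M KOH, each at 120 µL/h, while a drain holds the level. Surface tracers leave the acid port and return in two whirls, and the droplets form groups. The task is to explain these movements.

The two feeds differ in density, at about 1.03 g/mL for the acid and 1.09 g/mL for the base. That contrast can stir a millimetre of water without any emulsifier. Motion away from the acid port therefore cannot be assigned to a surface tension gradient simply because the amine is activated there.

Begin with three speed estimates, for depth h, width L, viscosity μ, feed rate Q and gravitational acceleration g. Pumping gives Q/(hL), here about 2 µm/s. A density difference gives Δρgh³/(48μL), about 0.8 mm/s before dilution. A tension difference gives Δγh/(4μL). Values of Δγ measured on separate solutions are upper bounds and may greatly exceed the difference in the cell. Direction should not be used to discard a mechanism either, since a cell with a drain and two dense feeds need not overturn in one simple roll.

The most informative experiment omits the amine while preserving both feeds, their rates and the depth. Treat circulation and grouping as separate observations. Measure the former by particle image velocimetry, averaged over roughly two minutes, and the latter by recording where droplets assemble and scatter. If the whirls remain and the groups disappear, the feeds are sufficient for circulation and the amine is needed for grouping. A change in speed can still reveal an amine contribution to the flow.

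Next, exchange the ports to see whether the pattern moves with the solutions. Substitute water for each feed and then for both. Pumped water can itself produce lobes, but this substitution removes reaction and density contrast together and cannot separate their effects.

Finally, test buoyancy directly, because the amine-free cell still contains neutralisation heat and salt gradients. Using an additive with little surface activity, equalise the densities of the feeds and bath, or invert the contrast. A buoyant current should fade or reverse. Without that test, buoyancy is only a plausible explanation.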